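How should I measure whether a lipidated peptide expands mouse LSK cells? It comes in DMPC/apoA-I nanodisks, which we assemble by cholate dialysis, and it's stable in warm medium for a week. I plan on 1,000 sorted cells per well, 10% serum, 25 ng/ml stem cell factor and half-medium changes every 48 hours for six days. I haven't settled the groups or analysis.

Best answer: Peptide decay is the usual worry, but yours outlasts the culture.

What matters is that the agent cannot arrive without a load of other material. Cells may respond to the load itself, and an untreated control then makes the response look specific. In fruit flies, unrelated proteins overexpressed in clock cells can mimic a favourite protein's effect on day and night activity, possibly through the burden of making them.

Your load is the disk, and it could make a useless peptide look like a growth factor. Empty disks increase both total cells and absolute LSK numbers under these conditions, for unknown reasons. Neither HDL's suppression of progenitors in animals nor an unchanged β-catenin level argues against this.

Run buffer, empty disks and peptide disks, matching residual cholate and feeding throughout, and lipid and apoA-I between the disk groups. Report viable counts and LSK numbers, since percentages can hide expansion. Within each independent experiment, divide empty by buffer for the carrier, and peptide disks by empty for the peptide.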